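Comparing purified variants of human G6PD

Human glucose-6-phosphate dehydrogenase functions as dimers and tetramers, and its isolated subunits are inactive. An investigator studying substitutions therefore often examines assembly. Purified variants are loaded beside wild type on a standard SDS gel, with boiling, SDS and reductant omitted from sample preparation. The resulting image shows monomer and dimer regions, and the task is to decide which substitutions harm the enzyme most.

These bands arise as complexes meet detergent during the run, so they record resistance to dissociation rather than populations in solution. Normal enzyme emerges about 70% monomeric. Severe variants with poor structural NADP+ binding can remain as dysfunctional dimers, whose slower migration is attributed, by inference, to distortion. Scoring by dimer survival consequently flatters the worst proteins.

Incubate all samples identically, and quantify four bands separately: the monomer and the top, middle and bottom dimers near 116 kDa. After background subtraction, each fraction equals that band's intensity divided by the four-band sum. Test at least three independent runs against wild type by one-way ANOVA with Dunnett's test.

Increased top dimer with decreased monomer indicates a defect, although evidence for grading severity this way is limited. A normal pattern leaves function undecided and calls for specific activity and thermostability measurements.

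Because findings differ among laboratories, verify the pattern locally with the defective control K403Q. The shift should vanish on full denaturation, and flagged proteins require confirmation by activity and size-exclusion chromatography.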